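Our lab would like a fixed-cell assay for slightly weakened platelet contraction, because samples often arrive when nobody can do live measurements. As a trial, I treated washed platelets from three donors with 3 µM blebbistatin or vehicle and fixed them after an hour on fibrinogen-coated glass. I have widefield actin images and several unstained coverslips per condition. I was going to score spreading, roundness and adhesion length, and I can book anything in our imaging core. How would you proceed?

Book the STED and STORM instruments and measure how tightly the bundles and adhesions are packed. A little myosin activity seems to be enough for normal architecture, so your proposed scores could miss a halving of force.

First, protect the comparison. Label each donor's treated and vehicle coverslips in one batch, then image them together with the same settings and blinking correction. Otherwise, technical differences can pass for changes in packing. Code the samples and aim for 20 to 50 cells per condition.

Second, co-stain with phalloidin and a myosin IIA antibody for STED, using roughly 20 nm pixels. Take line profiles at right angles to actin bundles. Divide each background-subtracted integral by the bundle's full width at half maximum. Segment myosin with a single threshold and take the median cluster intensity in each cell. Treatment should lower both values.

Third, label vinculin with Alexa Fluor 647 on other coverslips for STORM. Choose regions within adhesions and try DBSCAN with a 17 nm radius and at least 15 points. Check that this suits your precision and control background, then freeze the settings and make sure small changes leave the conclusion intact. Report clusters per adhesion area, cluster area, localisations per cluster and density, meaning localisations divided by cluster area. You should see bigger, more thinly populated clusters, although localisations do not count molecules.

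Fourth, keep adhesion length, alignment and spreading as controls that should hardly move. Ragged outlines, disordered actin and extra nodules would point to stronger inhibition.

Finally, average within each cell and compare paired donor summaries. The evidence behind this approach is narrow, so treat your three donors as a pilot for effect size and variability. Packing is only a proxy, so confirm reduced force in fresh platelets on microposts. Patients with inherited disorders or different coatings would need their own validation.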